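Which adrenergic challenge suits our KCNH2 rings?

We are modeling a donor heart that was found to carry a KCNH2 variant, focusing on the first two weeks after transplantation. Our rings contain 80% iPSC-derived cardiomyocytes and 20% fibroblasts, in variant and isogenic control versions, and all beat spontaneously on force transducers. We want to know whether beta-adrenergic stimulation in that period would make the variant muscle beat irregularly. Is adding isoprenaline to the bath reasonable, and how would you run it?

Yes, bath isoprenaline suits this question. It can mislead when the heart being modeled has a sympathetic nerve supply that also carries the variant. KCNH2 variants can make those neurons hyperactive, and a bath agonist bypasses them. In that case you would attach variant sympathetic organoids and stimulate them with nicotine under atropine.

Your heart, however, is newly transplanted. Surgery cuts its sympathetic supply, and any regrowth takes months or longer. Adrenergic stimulation in the first two weeks arrives through the blood, which a bath represents reasonably well. You can use the rings you have.

1. Equilibrate age-matched rings at 37 °C with consistent preload. Keep temperature, pH and potassium steady, since each affects rhythm.
2. Titrate calcium and work at the concentration giving half-maximal contraction, which leaves room for force to rise.
3. Record several minutes of stable spontaneous beating.
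4. Add freshly prepared isoprenaline to 1 µM, recording through the onset and plateau. Give parallel rings vehicle to reveal disturbances caused by the addition itself. This is a strong stimulus, so include lower concentrations if sensitivity matters.
5. Calculate rate and the standard deviation of interbeat intervals in equally long windows before and after dosing. Also divide that deviation by the mean interval, because faster beating alone can shrink it.
6. Read the traces for extra beats and pauses. A smooth rise in rate can inflate variability without any arrhythmia.
7. Pretreat separate rings with 1 µM propranolol, which should blunt a response mediated by beta receptors.
8. Compare changes from baseline between genotypes across independent differentiations, counting each ring once. Use voltage recordings before attributing extra beats to afterdepolarizations.

Report the outcome as the variant muscle's response to direct beta-adrenergic stimulation, which is what you set out to measure.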